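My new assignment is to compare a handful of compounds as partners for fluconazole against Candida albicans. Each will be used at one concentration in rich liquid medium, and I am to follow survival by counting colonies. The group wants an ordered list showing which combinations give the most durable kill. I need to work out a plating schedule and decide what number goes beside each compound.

Durability sets the schedule. It would be convenient to finish after one day, but that could put the wrong compound on top. Cyclosporin A and brefeldin A give much the same kill with fluconazole at 24 h, and then the cyclosporin cultures recover while the brefeldin cultures stay down. My list has to rest on counts at 72 h.

I'll begin on a Monday with replicate cultures at about 10⁵ CFU/ml, including an untreated control and each drug alone. I'll take samples immediately and at 24, 48 and 72 h. Clear flasks get sampled too, since broth can look clear with plenty of live cells in it. Anything that has regrown by Wednesday can be rejected, but nothing passes until Thursday's sample is counted.

I'll wash the cells and spread them on agar without drugs. One plate gets 100 µl undiluted, which lets me detect 10 CFU/ml. Late samples also need a long dilution series, because they could be almost empty or very dense.

For each culture, I'll calculate net kill as log₁₀(CFU/ml at 0 h) − log₁₀(CFU/ml at 72 h), marking three logs or more as fungicidal. For those with colonies at the end, I'll also calculate rebound as log₁₀(CFU/ml at 72 h) − log₁₀(lowest CFU/ml), and see whether it exceeds the replicate variation. Blank plates enter as 10 CFU/ml, making the result a bound.

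Survivors from a rebounding culture will go into fresh drugs at the original density and doses, beside the parent. If they die again, I'll try redosing. If only the parent dies, I'll move to another partner.

The group will get a table sorted from lowest to highest 72 h count, with undetectable combinations sharing first place and 24 h killing in its own column.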